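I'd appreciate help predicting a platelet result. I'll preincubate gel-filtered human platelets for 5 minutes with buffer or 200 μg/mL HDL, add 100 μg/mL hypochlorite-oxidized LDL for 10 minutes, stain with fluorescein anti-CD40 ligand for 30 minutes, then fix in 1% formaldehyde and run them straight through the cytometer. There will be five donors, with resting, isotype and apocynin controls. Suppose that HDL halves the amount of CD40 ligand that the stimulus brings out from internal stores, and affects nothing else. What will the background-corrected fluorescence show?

Antibody added to intact platelets reports the CD40 ligand accessible on their surface. Resting platelets display little, and stimulation brings out the internal pool. At a fixed antibody concentration, bound fluorescein should be approximately proportional to the amount displayed, so the question is whether anything breaks the link between the amount brought out and the amount stained.

Shedding is the main candidate, because exposed CD40 ligand is cleaved over minutes to hours and these platelets remain unfixed for about 40 minutes. Some signal will therefore be lost. To distort the comparison, however, the fraction lost must differ between the arms. HDL is stipulated to affect nothing except mobilisation, so it does not accelerate cleavage, and both arms have the same timing. If, for illustration, 30% were shed, 100 and 50 units would become 70 and 35, preserving the ratio. Extra shedding caused by HDL would be an alternative explanation for an experimental result of unknown mechanism, but it is excluded here.

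The other consideration is the baseline. Subtracting the isotype signal removes autofluorescence and nonspecific binding, but leaves any true CD40 ligand on resting platelets. HDL halves only the stimulated increment, so the total specific signal will fall by somewhat less than half if resting expression is appreciable. For example, a resting value of 10 and a stimulated value of 50 would give 30 with HDL. This is a matter of choosing the right subtraction, and the planned resting tube supplies it.

The background-corrected fluorescence should show a clear rise with oxidized LDL and about half that rise with HDL. Using mean fluorescence on a linear scale, each donor's HDL-plus-stimulus value minus the resting value should be approximately 50% of the stimulus-only value minus the resting value.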